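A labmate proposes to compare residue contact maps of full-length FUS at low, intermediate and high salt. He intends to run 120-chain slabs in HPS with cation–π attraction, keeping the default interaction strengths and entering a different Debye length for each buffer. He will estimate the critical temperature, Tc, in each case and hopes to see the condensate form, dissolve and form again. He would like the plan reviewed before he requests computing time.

The plan needs a different low-salt reference. Real FUS condensates dissolve beyond about 125 mM KCl and reappear beyond 1.5 M, and he is relying on the default Coulomb term to carry that response. In this model, however, full-length FUS has statistically the same Tc when the term is removed altogether. Even doubling it has only a slight effect. He would be spending his allocation on screening an interaction whose complete loss does not register in Tc.

The review asks for these revisions.

1. Multiply the Debye–Hückel energy by four before any salt runs. In U = U_HPS + U_cation–π + χU_DH, this means χ = 4. Only the prefactor changes, and the Debye length stays at its low-salt value. Everything else depends on this revision.

2. Leave cation–π attraction switched on. It corrects plain HPS, which reverses the experimental order by giving the prion-like domain, residues 1–163, a higher Tc than full-length FUS.

3. Locate the new reference Tc. He should anticipate a gain of about 4% over the default model, with the full protein still ahead of the isolated domain.

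4. Collect the low-salt contacts at a model temperature of 400 K, which sits just below that Tc.

5. At the same temperature, drop χ to 2 to produce the dissolved state that stands for intermediate salt.

6. To bring the condensate back for high salt, set χ to 1 and multiply the hydrophobic attraction by 1.10, cation–π pairs included.

These settings are chosen to imitate the three regimes, and they do not correspond to calibrated concentrations. His maps will show how contacts differ among the model states. They will not establish why real salt dissolves FUS, since so near Tc a small loss of any attraction can melt the slab.

He should label the maps by their parameter settings and request time for the revised series, with the χ = 4 slabs first in the queue.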